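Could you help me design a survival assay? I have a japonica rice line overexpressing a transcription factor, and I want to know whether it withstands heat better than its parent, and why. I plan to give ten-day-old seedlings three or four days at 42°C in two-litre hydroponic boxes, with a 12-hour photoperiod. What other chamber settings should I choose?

Think first about how long those shoots will spend in hot air. Anything that evaporates water faster than it takes it up eventually dries, even with one end immersed. If your factor happens to restrict transpiration, the line could outlive its parent in ordinary chamber air, and you might wrongly credit better protection of its proteins.

Under these conditions rice shoots can dehydrate lethally above a full box. Near-saturated air raises survival although it suppresses cooling, probably by saving water, so your humidity setting decides how much you are testing water retention. Run both genotypes at 65% and near 100%, replenishing the solution daily. Use about 50 seedlings per group in three independent experiments, and score after ten days of recovery. An advantage that narrows in humid air points to water loss, while whatever remains suggests another kind of protection.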